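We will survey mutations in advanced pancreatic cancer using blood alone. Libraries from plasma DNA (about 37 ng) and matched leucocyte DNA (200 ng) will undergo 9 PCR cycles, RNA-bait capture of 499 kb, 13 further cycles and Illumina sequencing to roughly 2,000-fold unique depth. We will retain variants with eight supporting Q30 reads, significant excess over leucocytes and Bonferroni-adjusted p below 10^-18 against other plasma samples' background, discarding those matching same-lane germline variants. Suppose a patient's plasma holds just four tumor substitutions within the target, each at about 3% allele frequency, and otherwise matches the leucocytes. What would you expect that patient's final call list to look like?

Deep capture sequencing distinguishes mutations from errors by comparing the supporting reads at each position with the background expected there. An input of 37 ng provides roughly 11,000 haploid genomes, enough to support 2,000-fold unique depth. A 3% variant should therefore give about 60 reads, typically between 45 and 75.

Could errors across half a million positions add false calls? At Q30, sequencing contributes roughly two wrong reads per position at most, divided among three alternative bases. An occasional site might reach eight reads, particularly with PCR errors or DNA damage, but it must also exceed the leucocytes and pass the extremely strict, multiplicity-corrected background test. Recurrent artefacts appear in the other plasma samples, while a sporadic early PCR error affects only about one original molecule in thousands. The same-lane filter removes germline reads misassigned from other samples. Sixty reads, by contrast, clear ordinary background comfortably.

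I would expect the final list to contain the four true substitutions, each near 3%, and no false calls.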